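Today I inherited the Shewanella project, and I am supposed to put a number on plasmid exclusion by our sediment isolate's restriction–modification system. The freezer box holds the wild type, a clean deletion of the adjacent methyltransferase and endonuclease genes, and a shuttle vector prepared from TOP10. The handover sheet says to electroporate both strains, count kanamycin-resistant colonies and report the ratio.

That ratio assumes everything else stays equal, but removing methylation might awaken a nuclease that attacks methylated plasmid. I could then mistake a change of barriers for no barrier. I don't know whether this isolate does that.

I'll disable the endonuclease alone and report that mutant's transformants per microgram over the wild type's, using unprotected vector.

Separately, I'll give the full deletion vector from TOP10, the wild type and itself. If it favors its own, and methyltransferase expression during growth rescues the others while empty vector doesn't, I'll suspect an awakened nuclease.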